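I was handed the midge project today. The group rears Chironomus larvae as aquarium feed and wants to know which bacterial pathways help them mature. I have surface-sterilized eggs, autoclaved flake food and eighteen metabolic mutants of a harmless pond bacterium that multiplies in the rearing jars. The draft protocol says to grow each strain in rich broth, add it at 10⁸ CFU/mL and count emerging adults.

What will these larvae actually eat? Plenty of broth-grown cells, whose nutrients could make a defective mutant look perfectly normal. I need the bacteria to build their biomass on the flakes, so I'll start every strain near 10³ CFU/mL. Some may grow badly, which I'll detect by plating water and washed larvae. Poor emergence despite normal counts would point to metabolism. I'll keep parallel jars at 10⁸ to look for rescue. This reasoning comes from limited mosquito evidence, so I'll first check that wild type reliably supports midges from the low dose.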